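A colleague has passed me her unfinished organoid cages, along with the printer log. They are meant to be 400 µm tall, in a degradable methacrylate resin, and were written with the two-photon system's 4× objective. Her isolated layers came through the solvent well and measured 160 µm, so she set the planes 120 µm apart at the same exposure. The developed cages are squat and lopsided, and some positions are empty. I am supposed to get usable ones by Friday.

The natural first move is to raise the power or slow the scan. Yet her isolated layers survive this exposure, which points me towards the connections between them. Extra dose can make a badly spaced stack taller while leaving it just as unsound. Her 40 µm of overlap guarantees little if only the middle of each voxel becomes strong, though that mechanism is an inference.

I am therefore changing the plane separation first. A lone layer can suggest a value about five times too generous, so I expect to end up near 30 µm. That is only a place to look, and developed blocks will have to settle it.

Tomorrow I will make 400 µm blocks at separations from 10 to 120 µm in steps of 10, crossed with several powers and speeds. They get her line pitch, coverslip preparation and solvent routine. Viewing them from the side, I will note losses and distortion and graph height divided by 400 µm against separation. I want the largest separation that dependably leaves square blocks near one, without overcured excess height.

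The additional planes cost time, which I can offset by increasing speed while the blocks stay sound. Images of a cage before and after development will be my last check.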